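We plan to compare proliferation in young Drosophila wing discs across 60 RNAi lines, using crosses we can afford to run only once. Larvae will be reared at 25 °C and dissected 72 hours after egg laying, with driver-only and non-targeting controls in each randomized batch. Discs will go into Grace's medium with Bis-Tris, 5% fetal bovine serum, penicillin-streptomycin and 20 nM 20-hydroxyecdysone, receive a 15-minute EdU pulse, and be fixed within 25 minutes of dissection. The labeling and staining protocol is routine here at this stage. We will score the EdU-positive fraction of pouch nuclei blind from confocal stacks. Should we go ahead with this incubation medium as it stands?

The crosses run only once, so I need to know whether anything between dissection and fixation could change which nuclei are labeled, particularly in a way that differs among lines.

The disc first leaves hemolymph for buffered Grace's, losing its circulating insulin-like peptides, and I am adding no insulin. Over hours of culture that might affect growth and entry into S phase. But I am fixing within 25 minutes, in tissue whose cell cycle takes many hours. Nearly every nucleus that labels will already have been replicating in the larva, and established forks should keep moving in a nutrient-rich medium.

The disc also meets 20 nM 20-hydroxyecdysone, which may differ from what it saw in the animal. Could that rescue a knockdown or exaggerate its effect? The dose is low, well short of a metamorphic pulse, and the hormone would have to act through transcription, translation and then altered S-phase entry. There is too little time for that to shift the labeled fraction appreciably. Removing it would gain me nothing.

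Next, EdU has to enter cells and be phosphorylated. Thymidine from serum or other supplements could compete, dimming the signal until slowly replicating nuclei fall below threshold. However, this labeling already works routinely at this stage, young discs are thin, and I am scoring positive nuclei instead of comparing intensities. Any general change in labeling between batches will also appear in their controls. Penicillin and streptomycin have no plausible effect on nuclear replication over this interval.

Fixation then ends incorporation, and the washes remove the medium before the click reaction, so serum and Bis-Tris should not be there to bind copper. What reaches the microscope is essentially the S-phase pattern present at dissection, with randomization and blind scoring guarding against handling and counting bias.

I see little risk of this medium distorting the comparison over so brief an exposure, and I would go ahead with it as it stands.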